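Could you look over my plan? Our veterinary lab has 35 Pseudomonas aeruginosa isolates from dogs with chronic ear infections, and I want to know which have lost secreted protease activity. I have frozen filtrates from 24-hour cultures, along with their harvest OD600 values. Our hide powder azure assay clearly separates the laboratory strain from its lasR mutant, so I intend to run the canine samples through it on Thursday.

Base your calls on casein and elastin together. Hide powder can make deficient clinical isolates look intact even when the laboratory pair behaves perfectly.

Dilute the filtrates to one OD600 equivalent. Measure clearing around disks carrying 30 µL on skim milk agar after 16 hours at 37°C, and measure dye release from Elastin-Congo Red at 495 nm. Put each cutoff between proficient and deficient controls, ideally including canine ones, since the evidence may not transfer. Two low results mean reduced, whatever hide powder says. Two retained activities mean intact. Repeat anything split.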